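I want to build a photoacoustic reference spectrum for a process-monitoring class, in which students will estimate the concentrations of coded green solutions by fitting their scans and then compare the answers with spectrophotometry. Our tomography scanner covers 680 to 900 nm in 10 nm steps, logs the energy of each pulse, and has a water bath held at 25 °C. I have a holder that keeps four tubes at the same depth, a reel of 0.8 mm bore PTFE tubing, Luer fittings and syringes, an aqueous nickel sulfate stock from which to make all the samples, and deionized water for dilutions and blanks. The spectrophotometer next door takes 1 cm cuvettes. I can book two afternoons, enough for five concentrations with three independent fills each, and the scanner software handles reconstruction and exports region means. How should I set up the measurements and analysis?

Since every sample comes from one nickel sulfate stock, the spectra should share a shape, strongest near 720 nm, and the fit will read concentration almost entirely from amplitude. Anything else that changes amplitude could therefore pass for concentration. Laser fluctuation could, but the pulse energies are logged. Temperature could, but the bath is held at 25 °C. Water absorbs more towards 900 nm, yet at a fixed depth it colours standards and unknowns alike, and a water-filled tube will reveal any background from the PTFE. Nickel sulfate neither bleaches nor settles, so the solutions should be unchanged between afternoons.

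The response might bend, because dissolved salt alters how efficiently heat becomes sound and strong solutions shade their own interior. Up to about 0.5 M, I expect modest effects in a 0.8 mm bore. More to the point, an unknown will behave just like a standard of the same concentration, so five standards spanning the unknowns will capture any curvature. Equal depth does not guarantee equal illumination, however, and a bright slot could look like a stronger solution. I do not know how large that difference is, but the replicate fills can expose it at no extra cost.

I will prepare five evenly spaced concentrations, about 0.1 to 0.5 M if the stock allows, which should keep peak absorbance near or below one in the 1 cm cuvettes. One tube will hold water, and each concentration will have its three fills in the three different remaining slots, spread over both afternoons. I will scan from 680 to 900 nm, normalize once for pulse energy, export means from identically sized regions and subtract the blank. The averaged shape becomes the reference spectrum, and fitted amplitude against concentration becomes the calibration curve. Students will fit coded solutions within that range and compare their estimates with cuvette readings of the same solutions.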